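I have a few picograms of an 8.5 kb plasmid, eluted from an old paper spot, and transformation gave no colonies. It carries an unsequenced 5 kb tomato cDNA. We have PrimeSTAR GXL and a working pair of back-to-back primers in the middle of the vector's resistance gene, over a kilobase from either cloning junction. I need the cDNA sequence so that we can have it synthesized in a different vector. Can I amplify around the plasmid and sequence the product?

Yes, your existing primers suit this job.

Back-to-back primers cause trouble when you need every base of a circle, because the product carries oligo sequence in place of the roughly 50 bases they bind. That calls for a closely spaced inward-facing pair, which with GXL also yields a full-circle product containing internal copies of both sites. Your primers, however, bind in a backbone that you are leaving behind. The whole cDNA and both junctions will be copied from the template, so proceed as you planned.

1. Set aside at least half of the eluate in case you need to repeat anything.
2. Prepare 10 µL reactions containing GXL buffer, 0.25 U enzyme, 200 µM dNTPs and 0.25 µM each primer. Try two template amounts, such as 0.2 and 1 pg. Include a water blank and, if available, a known plasmid with the same resistance gene, handled separately to avoid contamination.
3. Heat at 98°C for 30 seconds. Cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
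4. Run a 0.7% agarose gel and look for a band near 8.5 kb, with nothing in the blank. If it is faint, adjust the input and lengthen the extension.
5. Purify the band, keeping ultraviolet exposure to a minimum, and submit it for sequencing.
6. Trim the primer sequences and assemble the reads de novo. Find the two vector junctions and extract the sequence between them.
7. Map the reads back to the assembly. Look for abrupt depth changes that could indicate a deletion, and check that the reading frame is intact. Resolve any doubtful base with a fresh amplification from the reserved eluate.

You can then send the cDNA sequence for synthesis.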